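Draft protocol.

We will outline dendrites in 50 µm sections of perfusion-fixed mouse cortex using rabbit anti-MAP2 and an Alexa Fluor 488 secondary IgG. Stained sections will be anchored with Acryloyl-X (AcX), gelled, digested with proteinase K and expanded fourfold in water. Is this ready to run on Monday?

Comments. The stain goes on before a digestion, and anything weakly tied to the gel can leave at that stage, making structures seem absent. This can happen to wheat germ agglutinin (WGA), probably because it has few lysines for AcX to react with. Results with that lectin vary between labs, so its users should check retention and pilot biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled dye.

That problem requires a poorly anchored probe. Your dye is carried by an antibody, which has plenty of lysines and generally anchors adequately with AcX alone. Roughly half the signal typically survives, which is normal for this method. Run it as drafted.

1. Stain with the primary and secondary antibodies, and wash.
2. Anchor with AcX, gel and digest as usual.
3. Expand in water and image the dendrites.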